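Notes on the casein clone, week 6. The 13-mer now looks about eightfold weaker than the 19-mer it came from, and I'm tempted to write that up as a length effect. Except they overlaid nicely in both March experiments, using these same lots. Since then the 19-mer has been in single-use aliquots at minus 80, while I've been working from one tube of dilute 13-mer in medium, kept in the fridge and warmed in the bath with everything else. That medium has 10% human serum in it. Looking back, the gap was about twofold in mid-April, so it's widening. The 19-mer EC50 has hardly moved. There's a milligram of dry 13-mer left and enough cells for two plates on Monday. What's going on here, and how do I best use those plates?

My working 13-mer has most likely been degraded by serum peptidases, helped by repeated warming. The March overlay, widening gap and steady 19-mer all point to that tube, so I shouldn't write this up as a length effect. Adsorption or oxidation could contribute, but the fix is the same.

I'll dissolve part of the dry 13-mer at 1 to 10 mM in the original serum-free solvent, freeze single-use aliquots in low-binding tubes at minus 80, and dilute into medium only on the day.

Both plates get the same comparison, with independently prepared dilutions:

- Fresh 13-mer, old 13-mer and a new 19-mer aliquot each get eight threefold steps in triplicate, spanning both current EC50s, which takes 72 wells.
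- The remaining wells take no-peptide and positive controls.

The outcomes should be easy to read:

- If fresh 13-mer overlays the 19-mer and the old tube lags, it was storage. I'll flag all 13-mer data from that tube since March.
- If both 13-mers lag, I'll check the stock concentration and get LC-MS on the powder, then consider a change in the clone or presenting cells.
- If the fresh one only partly recovers, I'll check concentration first, since dry weight includes salt and water.

I'll freeze the old tube now so it doesn't change further before Monday.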